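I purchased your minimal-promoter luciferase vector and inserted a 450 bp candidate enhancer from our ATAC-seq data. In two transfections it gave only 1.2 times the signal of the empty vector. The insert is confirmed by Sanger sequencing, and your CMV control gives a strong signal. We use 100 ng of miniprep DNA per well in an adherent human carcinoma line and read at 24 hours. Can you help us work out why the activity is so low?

My best bet is that the fragment is weak in this line, since many accessible regions have little enhancer activity alone. CMV confirms delivery, but can look strong even when transfection is mediocre.

- If the ATAC peak came from other cells or conditions, test those, as the necessary factors may be missing.
- The fragment may be incomplete or need its own promoter. Try about 1 kb centered on the summit, in both orientations, then the native promoter.
- Miniprep endotoxin can suppress expression. Use endotoxin-free DNA, normalize to cotransfected Renilla and also read at 48 hours.

The quickest check is to run an SV40 enhancer in the same backbone alongside. If that fails, fix the assay. If it works and yours stays flat, check H3K27ac and consider CRISPRi at the endogenous site.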